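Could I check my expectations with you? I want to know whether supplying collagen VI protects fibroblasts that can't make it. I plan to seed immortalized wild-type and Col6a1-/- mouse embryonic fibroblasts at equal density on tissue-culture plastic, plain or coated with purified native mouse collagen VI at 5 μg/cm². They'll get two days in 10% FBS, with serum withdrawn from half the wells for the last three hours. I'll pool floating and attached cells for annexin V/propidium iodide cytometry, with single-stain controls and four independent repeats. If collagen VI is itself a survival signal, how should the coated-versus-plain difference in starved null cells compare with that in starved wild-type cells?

Fibroblasts secrete collagen VI and assemble it around themselves, where it engages surface receptors and other matrix proteins. Without the α1 chain, your null cells can't assemble and secrete the normal molecule. Over two days, then, wild-type cells should build up their own supply on either surface, while null cells depend on your coating. If collagen VI promotes survival, coating restores something missing in the nulls and only tops it up in the wild type. Withdrawing serum should expose that dependence by removing soluble survival factors.

I do wonder whether any adhesive coating would help, just by giving the cells a better grip. That would require the cells on plain plastic to be short of attachment. But tissue-culture plastic in 10% FBS quickly adsorbs vitronectin and fibronectin, and both lines then have two days to spread and lay down their own fibronectin. That matrix stays put during three hours without serum. Your plain wells are therefore already a good adhesive surface, and extra stickiness should add little. A general benefit of coating should also appear in the wild type, which you are measuring alongside. And because you pool floating and attached cells, a difference in detachment won't hide dying cells from the count.

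So I'd expect the coated-versus-plain difference to be clearly larger in starved null cells. On plain plastic they should have the highest annexin V-positive fraction, and coating should bring it down towards the wild-type level, while starved wild-type cells should change little. After only three hours, much of the new death should be annexin-positive and propidium iodide-negative. Calculate plain minus coated for each genotype within each repeat, and compare those differences across your four repeats.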